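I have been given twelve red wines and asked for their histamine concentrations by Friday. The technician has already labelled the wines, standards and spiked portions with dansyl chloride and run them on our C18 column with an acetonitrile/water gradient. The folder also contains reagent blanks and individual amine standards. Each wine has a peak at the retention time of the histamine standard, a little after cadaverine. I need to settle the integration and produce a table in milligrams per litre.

Is one peak enough for histamine? It might not be if the label were 1-pyrenesulfonyl chloride. That reagent can turn histamine into three well separated products with the same doubly labelled mass, and I would then have to locate them all and add their areas.

These wines were dansylated, though. Histamine is routinely measured as a single dansyl derivative, and splitting with one label is no reason to assume it with another. I will integrate the peak that matches the standard. Adding other peaks from the wine would only count unrelated compounds as histamine.

My usual checks apply. I will confirm that the blank is clear at that position, that cadaverine is resolved, and that the areas lie within the calibrated range. Then I will compare slopes in spiked wine and pure standards. If they agree, I will subtract the calibration intercept from each area, divide by the slope and correct for dilution. If they differ, I will use standard addition. The spike recoveries can go beside the concentrations in Friday's table.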